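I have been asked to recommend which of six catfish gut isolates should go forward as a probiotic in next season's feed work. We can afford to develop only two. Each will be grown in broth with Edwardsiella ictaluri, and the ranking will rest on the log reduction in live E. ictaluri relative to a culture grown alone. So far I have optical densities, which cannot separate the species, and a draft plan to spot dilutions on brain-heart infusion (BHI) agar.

My ranking depends on cells forming colonies equally well in every treatment, so I need to settle the agar first. On ordinary BHI, E. ictaluri can grow in patches instead of separate colonies. The likely cause is peroxide in the medium, which crowds can clear and single cells cannot. A catalase-positive candidate might protect those single cells on the plate while my control is undercounted. I could end up rejecting a good inhibitor.

I will therefore put bovine liver catalase in all the counting plates at 100 U/mL. Milligrams per litre are 100,000 divided by the powder's U/mg, so a 2,000 U/mg lot takes 50 mg. I will dissolve it fresh, filter-sterilize it and swirl it into autoclaved agar at 45–50 °C, as hotter agar would inactivate it. Then I will pour straight away and refrigerate the plates in the dark.

This remedy comes from experience with one strain, and neither dose nor mechanism has been examined. I will start by spotting ours on supplemented and plain agar, looking for separate colonies that thin out tenfold per dilution. If supplemented plates jump from patches to nothing, I will check that the enzyme bubbles in hydrogen peroxide and repour.

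I also need to plate each candidate alone. If one resembles or overruns E. ictaluri, I will add a selective agent along with catalase and check recovery against nonselective catalase agar. Plain BHI would be an unsafe benchmark.

For the ranking, I will spot tenfold dilutions of three cultures per condition on one batch, incubate at 30 °C, and read the next morning and at 48 hours, using counts once they are stable. CFU/mL is the mean number of separate colonies per spot times the dilution factor, divided by the millilitres spotted. Each candidate's score is the control's mean log10 CFU/mL minus that of its co-cultures.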